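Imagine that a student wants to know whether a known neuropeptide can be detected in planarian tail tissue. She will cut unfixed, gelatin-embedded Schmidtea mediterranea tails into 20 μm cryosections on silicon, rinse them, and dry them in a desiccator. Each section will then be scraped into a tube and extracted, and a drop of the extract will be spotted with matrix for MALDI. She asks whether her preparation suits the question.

The detail a specialist would notice is that each section goes into a tube before anything is measured.

**1. When does the way a planarian section is dried call for special care?**

It does when the section will be imaged and its anatomy needs to survive. Rinsed, unfixed planarian sections crack when dried in a desiccator or under nitrogen. For peptide imaging, they are therefore dried from isopropanol with supercritical CO₂. That minimizes cracking on visual inspection, though no number can yet be put on the benefit.

**2. Does that concern apply to this student?**

No. Her sections may well crack, but scraping will break them up anyway, and extraction mixes peptides from every part of the tissue. Her spectrum contains masses and intensities with no positions attached. A cracked section and an unbroken one end up as the same kind of sample, so preserving the shape would add nothing to her answer.

**3. What should she do, and how should she read the result?**

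She can follow the ordinary procedure:

1. Rinse each section for 10 s in ice-cold 150 mM ammonium acetate, then at once for 30 s in 100% isopropanol, to clear interfering signals at m/z 1500–1600.
2. Dry it in the desiccator.
3. Scrape all the tissue into a tube and add her usual peptide extraction solvent.
4. Spin down the debris, spot the liquid with matrix, and acquire a calibrated spectrum.
5. Process a piece of tissue-free gelatin in the same way as a blank.
6. Look for the expected mass in extracts from several animals, and confirm its identity by fragmentation if the signal allows.

A confirmed peak that is absent from the blank answers her question. A missing peak would not prove absence, because some peptide could be lost in preparation. Her plan fits its purpose, and she should go ahead with the desiccator.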